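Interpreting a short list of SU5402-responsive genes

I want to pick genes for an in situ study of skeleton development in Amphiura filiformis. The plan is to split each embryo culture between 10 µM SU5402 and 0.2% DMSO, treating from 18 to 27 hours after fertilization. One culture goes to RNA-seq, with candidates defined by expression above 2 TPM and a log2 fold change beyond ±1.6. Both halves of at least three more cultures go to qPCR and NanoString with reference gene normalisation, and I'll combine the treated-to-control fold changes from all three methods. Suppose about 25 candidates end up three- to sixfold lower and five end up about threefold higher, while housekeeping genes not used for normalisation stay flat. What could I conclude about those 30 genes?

You are combining three platforms that measure RNA differently, so could the instrument decide which genes rise or fall? Transcript length, primer efficiency and probe binding do affect the signal, but each affects a given gene similarly in treated and control samples, and so largely cancels in the fold change. Platforms may disagree somewhat on size, especially near their detection limits, but are very unlikely to create three- to sixfold shifts across replicated, split cultures. A normalisation error would also move your independent housekeeping genes, and those stay flat.

You can therefore conclude that these 30 genes respond to SU5402 between 18 and 27 hours. About 25 depend, directly or indirectly, on the inhibited signalling for their normal expression, while five are normally held lower by it. That makes them good candidates for genes downstream of FGF.

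Start your in situs with the most strongly reduced, well-expressed genes, comparing treated and control embryos at 27 hours. Those expressed in the skeletogenic mesenchyme will be your best leads for skeleton development.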